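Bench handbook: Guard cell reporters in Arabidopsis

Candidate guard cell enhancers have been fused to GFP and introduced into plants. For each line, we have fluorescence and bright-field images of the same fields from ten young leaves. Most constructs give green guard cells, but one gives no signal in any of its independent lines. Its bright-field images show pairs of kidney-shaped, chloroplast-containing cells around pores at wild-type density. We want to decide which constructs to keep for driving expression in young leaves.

A dark reporter can mislead when the target cells are otherwise invisible, since the line might lack them or have changed their fate. That calls for an independent marker stain. Guard cells, however, are identified by their anatomy, and the bright-field images show them in normal numbers. Ordinary scoring is therefore sound.

1. Overlay the two images of each field, so that fluorescence is assigned to recognizable guard cells.

2. Compare those cells with untransformed leaves at identical settings, because chloroplasts and pore walls have fluorescence of their own.

3. Call a construct active if its guard cell signal exceeds that background, and keep it as a candidate driver.

4. Record the remaining construct as "no GFP detected in morphologically normal guard cells of young leaves," with line and leaf counts. This limits the claim to the stage examined.

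5. Set that construct aside without further staining, but count it among those tested so that the success rate stays accurate.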